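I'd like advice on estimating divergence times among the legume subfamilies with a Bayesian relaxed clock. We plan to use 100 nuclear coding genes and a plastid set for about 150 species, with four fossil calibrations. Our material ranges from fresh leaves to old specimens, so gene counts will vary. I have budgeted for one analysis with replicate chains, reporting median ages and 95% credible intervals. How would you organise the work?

Your posterior ages will be produced from a selected set of samples, a particular alignment, and your clock and fossil priors. The credible interval is conditional on all of those. Replicate chains check convergence under the same conditions.

The reason to go further comes from treePL with one fossil. There, in a plant family where this has been examined, the same reads can support crown ages about 15–20 million years apart while a genome's backbone stays almost unchanged. That has not been established for a Bayesian analysis with four fossils, so I would budget for these runs to find out.

First, date nuclear and plastid genes separately, since their histories can conflict.

Second, require 15, 50 and 80 of your 100 nuclear genes per sample, and use the same proportions for an incomplete plastid set. Record each age and interval. Include the strictest level even if the others agree, because in the treePL case that is where the mitochondrial crown becomes almost a third younger. Filtering changes taxon membership as well as missing data and may cost more than half your species, so confirm that you are comparing the same nodes. None of these levels has a proven advantage in accuracy.

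Third, test alignment, which is so far only a suspected influence. Align a modest gene subset with and without a codon-aware method, keeping the taxa that define your crowns and all four calibrated nodes. Estimate branch lengths and dates on one fixed topology under identical settings. If the ages differ by more than the interval you would publish, examine the alignments and begin by re-dating the full data with each. If they match, carry one forward.

Fourth, whichever way that goes, re-date one tree under plausible calibration bounds and priors on rate variation, your nearest counterpart to treePL's smoothing.

Publish the spread for any choice that shifts the subfamily ages. If none does, publish your planned estimates and name the choices they withstood.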